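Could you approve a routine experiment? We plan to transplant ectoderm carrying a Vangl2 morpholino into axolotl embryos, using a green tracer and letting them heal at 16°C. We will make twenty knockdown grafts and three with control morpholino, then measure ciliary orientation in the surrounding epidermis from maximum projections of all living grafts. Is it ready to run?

You are placing foreign material in a sheet and reading the sheet's response, with little information on what placement alone does. Such burdens can pass for specific effects. In yeast with defective lipid synthesis, α-synuclein forms spots that look distinctive until one finds that an ordinary fluorescent protein, sent to the same membrane, forms them too.

Your burden would be a patch that heals badly. Projections would hide its height, three controls could easily miss it, and you would overestimate Vangl2's influence.

This is only a suspicion in axolotls. In the jellyfish Clytia, though, an incompletely integrated graft can create an aboral pole and reorient distant cells, probably through strain or altered adhesion. Core polarity knockdowns instead reverse only aboral neighbours, unless a nearby Wnt3 source masks them.

Before starting, balance the two groups and arrange deep actin imaging without compression. Flag protrusions, rosettes and rings of elongated cells before viewing cilia, and report their frequency per treatment. Base your conclusion on flush, unflagged grafts at matched positions, examining each side separately.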